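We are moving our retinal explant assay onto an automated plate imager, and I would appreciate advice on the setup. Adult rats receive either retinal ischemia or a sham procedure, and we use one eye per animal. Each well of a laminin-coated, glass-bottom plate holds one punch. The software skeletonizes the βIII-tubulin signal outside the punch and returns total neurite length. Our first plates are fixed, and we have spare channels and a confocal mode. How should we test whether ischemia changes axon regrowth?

Give one spare channel to GFAP before you scan. Ischemic retina releases more Müller cells and astrocytes, some of which express βIII-tubulin. Your software can trace their processes as neurites, so total length, just like labeled area, can increase without extra axons. Make GFAP-negative axon crossings your main result.

1. Label tubulin, GFAP, and nuclei. Use punches of one diameter and tile enough fields to cover each complete perimeter.
2. Accept only thin, continuous traces that carry tubulin and lack GFAP. Shape and nuclear filters may catch star-shaped glia, but will miss slender glial processes with no visible nucleus.
3. Collect confocal stacks where the channels overlap and review those traces by eye. Do not subtract a GFAP mask. Axons often follow glia, so subtraction would particularly penalize the ischemic group.
4. Expand the punch outline by 200 µm and count accepted traces crossing that contour. Keep the GFAP rule active there, since glia may extend that far. Hide group identities during tuning and review.
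5. Export two glial measures as well: the number of double-positive cells, and GFAP-positive area outside the punch divided by punch area.
6. Average about five to eight attached punches per retina. Your controls are separate rats, so compare independent groups with one value per animal. Collecting fellow eyes in future would allow comparisons within animals.

To audit the default output, classify its traces as axonal, glial, or uncertain. See whether any axonal difference remains with uncertain traces both included and excluded, and whether the crossings agree. For plates you cannot restain, treat counts of clearly traceable fibers as provisional and state that total signal may include glia.

The evidence is too thin to supply a correction factor, so measure the glial contribution on your plates. If it is negligible in both groups, the default readout is usable. Either way, your conclusion will concern growth in culture only.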